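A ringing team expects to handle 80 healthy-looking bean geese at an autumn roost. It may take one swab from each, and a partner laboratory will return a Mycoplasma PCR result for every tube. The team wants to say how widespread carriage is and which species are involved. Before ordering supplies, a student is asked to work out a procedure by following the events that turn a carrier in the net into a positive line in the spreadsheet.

Let p be the fraction of geese carrying Mycoplasma, s the probability that a carrier has it at the sampled site, and d the probability that it is then collected and detected. With no contamination, the expected positive count is 80 × p × s × d.

The count cannot distinguish a small p from a small s, and no primer can repair a small s. Poultry experience suggests the throat, but goose mycoplasmas chiefly occupy the cloaca and reproductive tract, including in healthy wild birds. Changing site can alter the count by something like tenfold or more. The procedure follows from these terms.

1. To make s large, sample the cloaca. This matters most.
2. To protect d during collection, ease a sterile synthetic swab 1–2 cm into the vent and roll it on the wall so that it gathers more than droppings. Cool it in PCR-compatible preservative and store it at −20 °C or colder that day. These are conventional handling choices.
3. Since d is zero for organisms the primers miss, screen with a genus-specific 16S rRNA assay. Add an internal amplification control to expose faecal inhibition.
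4. Since that screen names no species, follow with assays for M. anserisalpingitidis, the likeliest, and for M. anseris, M. anatis and M. cloacale.
5. Since geese also harbour unnamed mycoplasmas, sequence any 16S product left unassigned. Verify some M. anserisalpingitidis calls by partial rpoB sequencing.
6. Since the terms depend on host and site, state both alongside positives divided by birds tested. This measures DNA detection and establishes neither illness nor spread.

Knowledge of s rests on little evidence, mostly from dead birds in one region. If fresh carcasses are available, swab both ends. With b positive only at the cloaca and c only at the throat among n birds, (b − c)/n estimates the cloacal advantage locally.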